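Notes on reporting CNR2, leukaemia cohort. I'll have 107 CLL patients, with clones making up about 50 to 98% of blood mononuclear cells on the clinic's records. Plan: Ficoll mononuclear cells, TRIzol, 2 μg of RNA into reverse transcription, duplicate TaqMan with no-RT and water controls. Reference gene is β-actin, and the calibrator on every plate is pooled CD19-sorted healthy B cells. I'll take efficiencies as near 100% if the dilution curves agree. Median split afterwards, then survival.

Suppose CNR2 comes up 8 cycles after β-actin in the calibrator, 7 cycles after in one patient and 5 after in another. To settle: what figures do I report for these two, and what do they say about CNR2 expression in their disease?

Report relative CNR2 expression of 2 for the first patient and 8 for the second, normalised to β-actin, with healthy B cells set to 1. Both samples express more CNR2 mRNA than the calibrator, the first modestly and the second markedly, with a fourfold difference between them.

The calibrator's ΔCt is 8. The patients' ΔCt values of 7 and 5 give ΔΔCt values of −1 and −3. With efficiencies near 100%, each cycle is a doubling, so the figures are 2¹ and 2³.

The patient samples are unsorted while the calibrator is sorted, so could clone fraction be producing these differences? The other cells are mainly T cells, NK cells and monocytes, which generally express less CNR2 than B cells while still contributing β-actin. They therefore pull a patient's figure down, and are not a plausible source of the elevation over healthy B cells.

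As a rough estimate, if those cells supplied no CNR2 and similar β-actin per cell, a 50% clone would read at half its true level, while a 98% clone would be almost unaffected. The first patient's leukaemic cells would then lie between about 2 and 4, and the second's between about 8 and 16. A monocyte-rich sample could be diluted somewhat more, but closing the gap would require the clone to supply only about a quarter of the first sample's β-actin, with the second sample nearly pure. The ranking should hold.

Label the values as measured in blood mononuclear cells, and list the recorded clone fraction beside each. That fraction can also serve as a covariate in the survival analysis, where patients close to the median are more easily reordered. For these two, the entries are 2-fold and 8-fold, indicating raised CNR2 transcript in both patients' CLL.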